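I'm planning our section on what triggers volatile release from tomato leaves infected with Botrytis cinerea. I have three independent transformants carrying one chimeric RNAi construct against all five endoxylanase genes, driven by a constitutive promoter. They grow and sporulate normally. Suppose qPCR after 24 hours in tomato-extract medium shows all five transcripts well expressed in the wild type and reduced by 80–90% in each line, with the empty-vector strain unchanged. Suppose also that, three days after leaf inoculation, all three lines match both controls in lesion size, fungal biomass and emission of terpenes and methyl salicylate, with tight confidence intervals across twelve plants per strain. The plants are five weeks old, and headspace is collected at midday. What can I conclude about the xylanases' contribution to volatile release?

Notice where each measurement was made. The knockdown was measured in tomato-extract medium at 24 hours, whereas the volatiles came from leaves after three days of infection. To connect them, we must assume that the fungus was short of xylanase inside the leaf.

Several other worries can be set aside. Three independent transformants and an empty-vector control make insertion effects unlikely. Matching lesions and biomass mean that unequal infection is not masking a difference. Tight intervals across twelve plants argue against a large effect lost in noise, while plant age and midday sampling apply equally to every strain. Targeting all five genes also addresses compensation within the family.

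The assumption about the leaf is harder to dismiss. A constitutive promoter should keep producing the silencing RNA, but it does not guarantee the same depletion when the targets are induced by living tissue and its cell walls. Even if silencing holds, a tenth to a fifth of the normal transcript could supply plenty of secreted enzyme over three days. Plants can also recognise some fungal xylanases as proteins, independently of their activity, and that response might saturate at low amounts.

So two situations predict your result. The xylanases may be unnecessary, or enough may remain to do the job. Unchanged lesions cannot separate these, because both situations allow normal disease. Neither incomplete silencing in the leaf nor saturation has been shown, but your data exclude neither.

I would write that lines with 80–90% lower xylanase transcripts in culture showed unchanged terpene and methyl salicylate emission at three days, and that the xylanases' contribution remains unresolved. Make one check, measuring the five transcripts in infected leaves against a fungal reference gene. If silencing holds there, you can add that full expression is unnecessary for these emissions. I am confident in this limited reading, and would not claim that xylanases play no part.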